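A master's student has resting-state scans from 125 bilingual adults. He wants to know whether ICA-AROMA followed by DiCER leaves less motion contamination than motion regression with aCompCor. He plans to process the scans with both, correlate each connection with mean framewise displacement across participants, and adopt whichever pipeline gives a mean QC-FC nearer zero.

**Why might his choice be unreliable?** ICA's random initialization changes what gets removed, and DiCER amplifies this. Even with 125 people, mean QC-FC can wander by roughly 0.1 between runs.

**What should he do instead?** He should repeat everything from ICA onward with about ten different seeds, scoring each repetition separately. He should report the mean and range of both signed mean and median absolute QC-FC.

**What if aCompCor's single, deterministic score falls within that range?** He should conclude that the ranking depends on the run.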